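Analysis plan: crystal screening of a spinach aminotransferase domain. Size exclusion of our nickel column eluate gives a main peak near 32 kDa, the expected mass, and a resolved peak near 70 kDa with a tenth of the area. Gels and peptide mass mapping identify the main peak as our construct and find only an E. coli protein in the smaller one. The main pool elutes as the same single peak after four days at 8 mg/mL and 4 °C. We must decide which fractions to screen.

An extra peak at about twice the expected mass needs special handling when it is a dimer of the target in slow exchange with the monomer. Such a dimer can become the major species after a few days in the cold, and it may be the only form that crystallizes. One would then age part of the preparation, separate it again, and screen each species fresh.

Here the earlier peak contains only a host protein. Our construct has also stayed a single species through four days at high concentration, so there is no sign of a dimer to accumulate. We will proceed in the ordinary way.

1. We will pool the centre of the main peak and discard the contaminant and any overlapping fractions.
2. We will concentrate the pool to about 10 mg/mL, if solubility allows, and set our standard screens.
3. We will flash-freeze the surplus in small aliquots, holding none back for ageing.
4. We will score the drops over several months and optimize hits by varying pH and precipitant concentration.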